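Dear colleague,

A rule worked out on one kind of organism quietly predicts that the next will behave alike. A warming chamber set to give common C57BL/6J mice a fever overheats C58/J mice, possibly because their hyperactivity adds heat. They are cooler at rest, so the obvious clue misleads. The setting has one strain's physiology built into it.

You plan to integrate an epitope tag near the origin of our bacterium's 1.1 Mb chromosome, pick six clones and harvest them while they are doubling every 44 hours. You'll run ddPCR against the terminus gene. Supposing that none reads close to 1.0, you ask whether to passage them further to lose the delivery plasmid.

Your target of 1.0 also has other organisms built into it, and will inherit their fast forks. Slow growth reassures you as the cool resting mouse does, yet replication is probably slow too. Half-copied chromosomes would raise your ratio, and you could spend weeks removing a plasmid that has already gone.

A 44-hour doubling time still allows one copy to read 1.3–1.7. Unlike a chamber, this assay shouldn't simply be reset, because the bias may vary between harvests. Rerun your extracts against a single-copy gene within 10 kb, outside the homology arms and absent from the plasmid. Measure native-site/neighbor and neighbor/terminus ratios in stage-matched wild type. Pursue plasmid backbone if tag/neighbor reproducibly exceeds that single-copy baseline.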